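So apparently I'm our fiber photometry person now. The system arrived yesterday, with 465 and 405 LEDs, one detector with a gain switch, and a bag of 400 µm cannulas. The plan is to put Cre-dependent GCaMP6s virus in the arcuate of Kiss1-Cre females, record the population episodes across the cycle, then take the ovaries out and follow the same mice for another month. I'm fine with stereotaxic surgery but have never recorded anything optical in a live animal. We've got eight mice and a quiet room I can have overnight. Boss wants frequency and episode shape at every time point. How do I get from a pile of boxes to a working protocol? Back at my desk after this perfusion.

Pilot two mice first. Inject about 300 to 500 nl of AAV, implant the fiber 100 to 200 µm above the caudal arcuate, and allow four weeks, habituating them to tethering meanwhile. Check that your cannulas reach about 6 mm deep.

On the bench, photobleach the patch cord and set roughly 30 to 50 µW of 465 and 10 to 20 µW of 405 at the tip. Modulate them at different frequencies and choose a gain with ample headroom, because episodes grow after ovariectomy. Resting fluorescence can also rise in slices from ovariectomized mice. That may not hold in vivo, so check your pilots' raw signal for clipping after ovariectomy.

Record continuously to preserve shape, saving at least 10 Hz, and subtract the fitted 405 signal. Expect minute-long episodes roughly hourly in diestrus, and fewer in estrus. If none appear, check placement and expression histologically.

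Then fix settings and clock time, recording 6 to 12 hours per smear-confirmed stage and weekly after ovariectomy.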